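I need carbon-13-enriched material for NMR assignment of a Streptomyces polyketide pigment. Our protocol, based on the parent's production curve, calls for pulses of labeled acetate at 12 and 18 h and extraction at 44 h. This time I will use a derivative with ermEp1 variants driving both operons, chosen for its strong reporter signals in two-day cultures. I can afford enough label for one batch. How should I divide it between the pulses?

A strong promoter signal at two days says little about when production begins. With ermEp1 derivatives, product can first appear near 24 h instead of 12 h and keep accumulating for days. Your acetate could be spent on growth before pigment synthesis starts, and extraction could come far too early.

Rehearse with unlabeled acetate, since this delay has been characterized only narrowly. Take triplicate samples of parent and derivative every 12 h through at least 96 h, plus 16, 20 and 28 h. Record dry biomass and each congener until accumulation stops. The last negative and first positive samples bracket onset.

Repeat your reporter assays at those times, including the native promoters, and calculate (sample activity − promoterless activity) / dry biomass. Check both operons by RNA. Their balance matters separately from their strength, and two strong promoters may favor a congener you do not want.

Give the first labeled pulse at the measured onset, spread the remainder across the period when your target accumulates fastest, and extract at its plateau.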